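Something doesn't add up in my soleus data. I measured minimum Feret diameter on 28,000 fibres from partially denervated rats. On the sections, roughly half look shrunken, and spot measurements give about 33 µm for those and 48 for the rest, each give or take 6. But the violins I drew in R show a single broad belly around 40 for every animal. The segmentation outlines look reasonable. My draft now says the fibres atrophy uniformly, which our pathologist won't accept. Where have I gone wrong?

Most likely you have two populations and the violins have smoothed them into one. Equal groups at 33 and 48 µm with SDs of 6 give only a shallow dip, which default vioplot can erase even with tens of thousands of fibres, so check which function you used. The dip also truly vanishes if the SDs reach 7.5, and fibres picked by eye tend to understate that spread. Take "uniformly" out of the draft.

Replot each animal as a histogram with 1 to 2 µm bins, or try geom_violin(adjust = 0.5), alongside contralateral or control soleus. Run diptest::dip.test on each animal's unrounded diameters. A small p value is evidence against a single mode, but the test can easily miss so shallow a dip in one rat.

Uniform atrophy shifts the whole distribution down with a similar coefficient of variation. Your mixture predicts a flat or slightly dipped top and an overall SD near 9.6 µm. Then compare one and two component fits per animal with mclust, bearing in mind that skew alone can favour two. Report the fraction below the control fifth percentile too, with rats as your n.

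If the distribution is much narrower than predicted, check whether a size or circularity filter dropped small angular fibres, and hand measure 100 randomly chosen ones against their automated values.

For your pathologist, colour the outlines by diameter on the section, which should show whether the small fibres are the ones they see. If doubt remains, stain for NCAM with laminin and compare sizes in positive and negative fibres, which gives you evidence of denervation independent of size.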